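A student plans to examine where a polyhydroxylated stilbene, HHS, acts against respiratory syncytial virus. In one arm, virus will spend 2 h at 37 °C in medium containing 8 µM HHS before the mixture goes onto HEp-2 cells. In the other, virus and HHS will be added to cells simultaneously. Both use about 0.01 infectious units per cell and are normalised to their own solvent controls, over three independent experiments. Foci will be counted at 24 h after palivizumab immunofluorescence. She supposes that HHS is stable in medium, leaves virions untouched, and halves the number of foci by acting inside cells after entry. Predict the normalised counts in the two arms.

My first thought is that RSV is fragile, so two hours at 37 °C without cells will cost some infectivity. Could that look like inactivation by HHS? The solvent control for that arm spends the same two hours warming, so the loss divides out. If, for illustration, 60% of the virus survived, 200 control foci would become 120 and 100 treated foci would become 60, leaving the ratio unchanged. Decay would matter only if it left too few foci to count, which is unlikely over two hours.

Next I check whether the cells see the same drug exposure. The whole preincubated mixture goes onto them, so HHS travels with the virus. A polyhydroxylated stilbene could oxidise during the wait, but she supposes it is stable, and I take the final concentration to be 8 µM in both arms. With virions untouched, the extra contact time adds nothing, and the intracellular effect operates equally in both.

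I therefore predict about 50% of the respective solvent control in each arm, with no meaningful difference between them. Raw counts will probably be somewhat lower after preincubation, in treated and control wells alike.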